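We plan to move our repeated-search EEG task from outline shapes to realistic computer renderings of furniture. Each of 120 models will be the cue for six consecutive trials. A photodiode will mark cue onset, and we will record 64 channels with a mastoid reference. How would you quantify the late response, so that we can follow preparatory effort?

Rendering delays would be most people's concern, but your photodiode gives the true onset.

I would look harder at carrying an interpretation over to new material. Changing the input can change which response dominates an interval, and an upward shift could then be either a positive wave growing or a negative one subsiding.

Shapes give a late positive component (LPC) that declines with repetition. Object photographs can give a frontocentral negative slow wave whose decline raises the voltage. Since the cause is unknown, I can only suspect that renderings behave like photographs. If they do, an LPC reading would falsely suggest that practice adds effort.

Settle it before testing repetition. Average all presentations together, examine Fz, Cz and Pz, and map 475–700 ms. If the activity is positive and centroparietal, use conventional LPC scoring. If it is sustained, negative and frontocentral, use the signed Cz mean and treat a rise as shrinkage. Measure the earlier N2 (200–250 ms) and N400 (350–450 ms) apart from it, and check any claim about effort against search performance.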